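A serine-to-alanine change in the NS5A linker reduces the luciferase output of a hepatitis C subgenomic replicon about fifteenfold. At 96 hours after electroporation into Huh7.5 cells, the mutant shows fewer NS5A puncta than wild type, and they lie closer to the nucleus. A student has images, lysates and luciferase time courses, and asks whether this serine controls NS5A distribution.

Puncta arise from protein translated from replicating RNA. Their distance from the nucleus can therefore be sketched as D = f(R) + S, where f(R) is the distance expected at replication level R and S is the mutation's specific effect. Subtracting wild type leaves f(R) − f(1) + S, which does not isolate S.

An unrelated mutant with the same R estimates f(R), so subtracting its distance does. Use two domain II mutants, since either might have effects of its own. Calculate R as the 96-hour to four-hour luciferase ratio divided by wild type's ratio, and confirm equally reduced NS5A. Image all of them together with a phosphomimetic and a polymerase-dead control, summarizing distances per cell separately from counts. A shift confined to the test mutant supports specificity, whereas a shared shift leaves it unproven.

Plasmid expression removes R but changes the setting, so check either result during replication. Some mutants cluster only from plasmids, and plasmid reports conflict for S225A, which clusters in replicons. Results vary between laboratories, so test this reasoning in independent experiments.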